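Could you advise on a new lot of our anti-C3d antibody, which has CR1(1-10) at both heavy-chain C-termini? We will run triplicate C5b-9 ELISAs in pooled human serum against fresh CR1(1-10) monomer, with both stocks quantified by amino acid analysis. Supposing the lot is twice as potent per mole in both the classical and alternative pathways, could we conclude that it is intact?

Inaccurate stock concentrations are the usual worry, but amino acid analysis largely settles that. My concern is that you are treating connected binding units as independent. On closely spaced targets, an anchored unit helps its neighbor attach, so a healthy pair can greatly exceed the sum of its parts.

Your two CR1 units probably cooperate in this way on clustered C3b. Clipping could end that cooperation while leaving active fragments in the tube, so a tidy twofold result could pass damaged material.

No, you should suspect the lot. Intact fusion is about 6 to 12 times as potent as monomer in the alternative pathway, and near twofold only in the classical. Divide the monomer's IC50 by the fusion's, and use provisional limits of 4-15 and 1-3, respectively, until verified lots supply your own. An alternative ratio of two suggests lost bivalency even when the classical ratio passes. Hold the lot and check for clipping by SDS-PAGE.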